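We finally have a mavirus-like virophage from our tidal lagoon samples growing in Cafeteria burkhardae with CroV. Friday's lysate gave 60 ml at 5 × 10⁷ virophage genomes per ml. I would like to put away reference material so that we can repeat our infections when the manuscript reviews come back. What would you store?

Ordinarily you would freeze filtered lysate, but these particles reportedly thaw noninfectious. Store carrier cells instead. Remove CroV by filtering twice at 0.22 µm, inoculate Cafeteria that has no inducible virophages, and allow a week for integration without CroV. Clone by dilution and cryopreserve clones positive for virophage polymerase B. When reviews arrive, induce revived cells with CroV, then amplify the low yield once in unmodified host, at multiplicities of 0.1 for CroV and at most 0.01 for virophage. Storage evidence is limited, so confirm recovery from a frozen vial early.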